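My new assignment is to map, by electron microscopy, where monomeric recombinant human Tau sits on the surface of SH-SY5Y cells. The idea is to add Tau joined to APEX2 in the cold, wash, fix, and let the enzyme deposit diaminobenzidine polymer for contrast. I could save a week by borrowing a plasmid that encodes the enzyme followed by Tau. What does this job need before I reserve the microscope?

The stain can only mark binding sites that my probe occupies. APEX2 on Tau's N-terminus can abolish binding to these cells, despite its distance in sequence from the heparin-binding repeats, so the borrowed construct could give me misleadingly bare membranes. I'll make the C-terminal fusion, which binds dose-dependently.

First I'll give cells fusion, untagged Tau or free APEX2 at 200 nM for 30 minutes at 4 °C, wash cold, and blot beside inputs and untreated cells. I'll reserve the microscope when the fusion binds like untagged Tau and above free enzyme.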